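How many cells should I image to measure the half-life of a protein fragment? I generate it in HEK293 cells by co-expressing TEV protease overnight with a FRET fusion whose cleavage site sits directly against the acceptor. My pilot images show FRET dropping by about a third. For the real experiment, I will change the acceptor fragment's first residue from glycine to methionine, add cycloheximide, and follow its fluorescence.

Fix cleavage before choosing a sample size, or you will mostly measure the half-life of intact fusion. The uncut fraction is approximately corrected FRET efficiency with protease divided by that without, so about two thirds remains, probably because the folded acceptor hinders access. Methionine, although tolerated in vitro, could nearly eliminate such slow cutting. Keep glycine and add a charged spacer of roughly ten residues before the acceptor. Start the chase once modest protease brings FRET near zero, remembering that the spacer may itself alter the fragment's stability.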